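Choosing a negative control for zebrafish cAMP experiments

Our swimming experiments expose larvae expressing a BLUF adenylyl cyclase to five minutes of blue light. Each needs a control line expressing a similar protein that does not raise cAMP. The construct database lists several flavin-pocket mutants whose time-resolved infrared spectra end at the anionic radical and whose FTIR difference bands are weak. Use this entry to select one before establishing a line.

1. Treat every candidate as potentially active. Pulsed spectra can overlook inefficient switching that accumulates over a long exposure, while difference FTIR cancels protein already on in darkness. An active control could mask a real behavioral effect.
2. Compare visible absorption before and during steady illumination. Even a partial flavin red shift warns of function, although its absence does not qualify a control.
3. Above all, assay purified candidates beside wild type under five minutes of continuous light. Follow pyrophosphate through coupled NADH oxidation at 340 nm. Apparently stalled proteins can have nearly normal efficiency.
4. Measure absolute dark rates, because a pre-activated mutant could raise cAMP throughout development.
5. Vary ATP, fit v = kcat[E][S]/(KM + [S]), and record both constants and their ratio, so that you can judge output at cellular ATP levels.
6. Confirm with quenched samples, coupling afterward, to exclude lighting artifacts.
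7. Choose a candidate with negligible rates in both conditions. Evidence is too sparse to predict which will pass, so test each new construct.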